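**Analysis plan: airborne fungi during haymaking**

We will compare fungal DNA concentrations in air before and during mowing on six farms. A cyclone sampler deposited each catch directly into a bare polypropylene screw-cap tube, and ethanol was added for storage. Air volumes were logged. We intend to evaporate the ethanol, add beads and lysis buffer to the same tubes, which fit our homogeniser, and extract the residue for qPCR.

The spores were collected without adhesive and stay in their original tube through lysis. Extracting a dried solvent residue is risky when spores have been soaked off sticky film and the film thrown away. That route can lose the entire signal, possibly through spores left behind, transfer losses or dissolved glue, and the remedy is to bead-beat the film. These samples involve no film, glue or residue transfer, so we will proceed as intended.

We will evaporate the ethanol completely, beat each sample in its collection tube and purify the DNA with the usual kit protocol. Field blanks, reagent blanks and a known spore aliquot will accompany each batch. Diluted extracts will provide the routine check for inhibition.

Standards will be fitted as Cq = m × log10(copies) + b. Copies per reaction, 10^((Cq − b)/m), will be multiplied by the ratio of elution to template volume and divided by the air volume. We will compare log concentrations within farms and report the mean fold change during mowing with its confidence interval.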